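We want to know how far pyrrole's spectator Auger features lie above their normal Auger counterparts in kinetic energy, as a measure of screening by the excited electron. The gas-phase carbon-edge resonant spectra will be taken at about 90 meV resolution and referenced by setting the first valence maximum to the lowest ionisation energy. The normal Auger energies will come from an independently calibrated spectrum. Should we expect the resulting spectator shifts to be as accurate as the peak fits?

Expect the shifts to risk being too large by a common amount that the fits will not reveal. To see why, follow the reference through the calculation.

Let the analyser read too low by an unknown constant c. A valence line with binding energy B then appears at

K = hν − B − c.

Assigning it a binding energy B_ref gives the correction to add to the axis:

Δ = (hν − B_ref) − K = c + (B − B_ref).

This equals c only if the assignment is right. If B_ref belongs to the vibrational origin but the chosen line carries vibrational energy E, then Δ = c + E. Every resonant kinetic energy is too high by E. The normal Auger scale does not share this error, so subtraction leaves all of E in each spectator shift.

That mistake is easy to make here. The origin dominates pyrrole's first band in direct photoionisation, yet becomes unidentifiable on the carbon resonance at such resolution. The task is thus to find a feature for which B still equals B_ref.

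1. Acquire valence spectra at each resonant energy and several eV below the resonance, with the same slits and pass energy.
2. Draw them together against hν − K, using calibrated photon energies and leaving the peaks unaligned. Loss of the origin on resonance alone shows reshaping. Loss in both points to resolution or signal.
3. Use the origin wherever it is resolved and securely assigned, since B does not depend on how the ion was made.
4. Elsewhere, try the second band's prominent peak at 9.2 eV first, as its envelope changes much less. Check that it is measurable throughout and keeps its position.
5. If it is steady enough, take B_ref from the same feature in the direct spectrum and apply Δ. Propagate its movement and the precision of B_ref into the shifts. With no stable band, obtain c from a calibrant gas or the matched off-resonance scan.

Subtract the normal Auger energies only after fixing the resonant scale in this way.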